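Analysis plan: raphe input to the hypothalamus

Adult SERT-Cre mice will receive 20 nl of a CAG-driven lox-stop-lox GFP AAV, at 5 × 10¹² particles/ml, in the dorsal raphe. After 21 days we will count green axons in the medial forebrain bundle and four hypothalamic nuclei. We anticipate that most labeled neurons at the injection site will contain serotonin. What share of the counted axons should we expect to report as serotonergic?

We expect most to qualify in the bundle, with roughly 1–10% lacking serotonergic staining, probably in part because the vector expresses without Cre. This range cannot be assumed for individual nuclei, so we will apply no blanket correction.

The bundle and each nucleus will instead be double-labeled for GFP and the serotonin transporter. An axon will qualify when transporter signal accompanies it across consecutive confocal planes, and the remainder will be tabulated as unconfirmed. We will designate a nucleus a serotonergic target only when its own labeled axons meet this criterion.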